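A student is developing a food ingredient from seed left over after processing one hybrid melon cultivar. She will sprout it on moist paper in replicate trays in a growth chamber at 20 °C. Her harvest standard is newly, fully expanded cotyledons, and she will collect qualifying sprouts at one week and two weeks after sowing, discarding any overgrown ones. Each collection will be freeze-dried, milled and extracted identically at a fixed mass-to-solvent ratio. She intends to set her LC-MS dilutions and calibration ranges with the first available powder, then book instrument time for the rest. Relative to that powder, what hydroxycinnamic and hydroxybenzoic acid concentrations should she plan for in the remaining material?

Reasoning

Does the same harvest stage mean the same chemistry? It would be convenient. Both collections have newly expanded cotyledons, and both are processed identically. Freeze-drying removes differences in water content. Replicate trays in one chamber should keep environmental noise modest.

But why would one sprout need a week and another need two? They were sown together. Overgrown sprouts are discarded, so the second collection cannot be the first population grown older. It holds the seeds that germinated or grew slowly. Her harvest rule sorts the lot by vigour.

Could those groups really differ? I think so. Seed from the fruit of a hybrid is the next generation, so it segregates genetically. Processing waste also has not been graded like commercial seed. It can vary in maturity, dormancy and damage. The slow group then spends an extra week on wet paper, at a temperature that is cool for melon.

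Which way would the phenolic acids move? Prolonged stress could raise them. Weak metabolism, leaching and binding into cell walls could lower the extractable amounts. I lean toward lower values in weak, late sprouts, but only slightly. The two acid families need not move together. I cannot defend a single conversion factor.

So what should she plan for? Other trays from the first week should be fairly close to the first powder. For the second week, she should allow for severalfold differences, with some compounds possibly falling below quantification. I am fairly confident that the first powder is an unsafe guide, though the size of the gap is uncertain. I would provisionally allow tenfold in either direction, as a planning margin. Then I would run one pooled extract from the second week at a few dilutions before fixing the ranges for the main booking.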